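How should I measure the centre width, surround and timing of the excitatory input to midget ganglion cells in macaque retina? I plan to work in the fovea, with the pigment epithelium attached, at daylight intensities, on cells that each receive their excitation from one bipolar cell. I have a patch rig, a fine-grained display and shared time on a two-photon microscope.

**Best answer:** You would be inferring an input's properties from its recipient, which misleads when unlike sources are lumped together. In fly brains, measuring whole anatomical compartments similarly overlooks male-enlarged regions that don't follow their borders.

In direction-selective neurons, overlapping inputs can differ in size, orientation or surround, generating selectivity in models without marking the summed map. There, each input needs mapping in space and time.

That concealment requires several inputs, and your cells have one. Use the patch rig. Clamp at the chloride reversal potential, present bar noise fine enough to resolve the centre, and record until split-half maps agree. Read timing from the central position, width at half maximum, and surround from the flanks.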